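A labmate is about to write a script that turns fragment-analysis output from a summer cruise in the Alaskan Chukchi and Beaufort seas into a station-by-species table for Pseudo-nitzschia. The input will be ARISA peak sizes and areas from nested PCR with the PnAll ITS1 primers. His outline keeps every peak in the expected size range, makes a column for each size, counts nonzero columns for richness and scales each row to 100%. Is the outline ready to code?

It needs a lookup step between reading peaks and counting them. In Alaskan nested-PCR profiles, a common in-range peak at 190 bp comes from Fragilariopsis oceanica. His script would add a false species wherever it occurs and shrink every Pseudo-nitzschia percentage by the non-target share. That share tends to be higher in colder, saltier water, so the table could show a misleading gradient along the cruise track.

Why would genus-specific primers pick up another genus? The likely reason is that the F. oceanica sequence matches them perfectly. The script does not depend on that explanation being right, because sequencing has established the peak's identity.

The workflow should run as follows.

1. Calibrate sizes against sequenced products before any lookup, as raw values can be about 4 bp short. Retain 1 bp resolution, and have the common peaks confirmed by sequencing.
2. Map 142 bp to P. pungens, 147 to P. obtusa, 150 and 151 to a single P. seriata column, 168 to P. delicatissima, 178 to P. arctica and 180 to P. granii.
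3. Map 190 bp to F. oceanica. Send everything else to an unassigned category with no genus name.
4. As the first calculation to try, count the confirmed species at each station and divide each one's area by their combined area. Where that sum is zero, leave the proportions blank.
5. Produce the all-peak version too, and compare richness, proportions and environmental trends. If they scarcely move, the choice has no bearing on the cruise's conclusions.
6. Output F. oceanica and unassigned signal in separate columns, each divided by total signal. The unassigned column matters because it may contain real Pseudo-nitzschia that the confirmed count misses.

With those changes he should go ahead and code it, with "confirmed Pseudo-nitzschia species only" in the main table's header.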